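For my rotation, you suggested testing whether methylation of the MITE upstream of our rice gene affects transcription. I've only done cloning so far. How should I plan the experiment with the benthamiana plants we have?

I'd use a transient luciferase assay, with a hairpin RNA directing methylation to the MITE and dCas9-TET1cd removing it. The leaf may methylate the MITE itself, leaving the hairpin little to add. Allow about six weeks.

1. Clone the rice promoter, with and without the MITE, upstream of intron-containing firefly luciferase, with Renilla on the same T-DNA for normalisation.
2. Make a MITE hairpin and an unrelated control hairpin. Avoid sequence present in the reporter transcript, or you'll trigger mRNA degradation.
3. Make TET1 constructs with separate central and terminal MITE guides, since editing appears local. Include scrambled guide and catalytically dead controls.
4. Transform Agrobacterium GV3101, and time your sowing to have plants four to five weeks old.
5. Resuspend overnight cultures in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Mix to a final OD600 of 0.1 for reporter and 0.4 for hairpin or TET1, and rest for two hours.
6. Infiltrate each treatment and its controls as separate patches on one leaf, across six to eight plants. Practise with water first, pressing a needleless syringe gently against the underside.
7. Freeze discs on days three and five for dual luciferase and bisulfite PCR. Include the controls to measure background methylation.

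If either treatment shifts methylation and changes only the MITE-containing reporter across three batches, you have good evidence. A flat result is inconclusive unless methylation changed. If background methylation is high, rely on TET1, or compare methylated and mock-treated plasmids in rice protoplasts. Either way, conclusions about the native gene will need confirming at the rice locus.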